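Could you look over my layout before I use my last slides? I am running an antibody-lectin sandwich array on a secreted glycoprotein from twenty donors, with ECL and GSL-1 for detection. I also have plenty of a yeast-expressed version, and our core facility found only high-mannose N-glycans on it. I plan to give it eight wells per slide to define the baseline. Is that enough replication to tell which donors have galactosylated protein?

Give those baseline wells to galactosidase-treated donor protein. More replicates cannot rescue a control that binds the probe, and yours might. ECL, GSL-1 and EEL can all react with high-mannose yeast protein, and the first two can respond more strongly to it than to a galactosylated form. Your positive donors could then vanish beneath the baseline.

Split a donor pool into a mock digest, a β1-4-galactosidase digest for ECL, and an α-galactosidase plus α-N-acetylgalactosaminidase digest for GSL-1. Have your core confirm removal. Use an antibody probe to check equal capture, and work at dilutions where signal still climbs with input.

For each lectin, take the mean of the digested wells and add three standard deviations, investigating first if they sit well above buffer. Count a donor as positive only when their sample beats that value and drops after its own digestion. Include microvirin to flag mannose-rich samples, whose signals are ambiguous.

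Experience differs across labs, so keep a few yeast wells and compare them with buffer to see how your preparation behaves.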